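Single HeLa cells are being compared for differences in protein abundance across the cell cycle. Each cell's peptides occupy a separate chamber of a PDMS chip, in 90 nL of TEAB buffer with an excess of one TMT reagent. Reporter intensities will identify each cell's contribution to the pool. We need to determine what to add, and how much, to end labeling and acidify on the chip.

Reporters identify cells only if spare tag is consumed before pooling, which requires a quencher. Recovery also requires open channels, yet the customary hydroxylamine followed by formic acid can cause bubbling and darkening in PDMS. Tris, a primary amine, meets both requirements even in TEAB.

Mass balance gives added volume = current volume × target / (stock − target). Reaching 50 mM from 200 mM Tris, pH 8, therefore takes 30 nL. Slow mixing calls for an hour's shaking. Reaching 5% formic acid then takes 120 nL of 10% stock. The damage mechanism remains unproven, so verify clarity in a blank chip.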